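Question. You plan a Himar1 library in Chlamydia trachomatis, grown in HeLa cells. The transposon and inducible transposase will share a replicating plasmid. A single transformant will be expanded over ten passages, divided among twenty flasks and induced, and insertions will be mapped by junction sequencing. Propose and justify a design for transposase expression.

Model answer. Poor transformation efficiency need not limit diversity, because one expanded transformant supplies every flask. The greater risk lies in carrying a damaging activity, nominally disabled, for many generations. Disabling often leaves a trace, and time magnifies it. A Toxoplasma strain considered unable to grow without added uracil can still multiply slowly and kill immunodeficient mice, probably using traces in the host.

Here, background transposase could destroy donor plasmids or interrupt essential genes, exhausting the culture before induction. That probably explains why hyperactive C9 transformants can disappear from Chlamydia within about four to six passages, even with a riboswitch.

I would select the most active enzyme that lasts ten passages, starting with intermediate E137K under tet promoter and theophylline riboswitch control. It propagates stably in this host and still generates insertions. I would verify this alongside an empty vector, and offset the lower activity by inducing more cells.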